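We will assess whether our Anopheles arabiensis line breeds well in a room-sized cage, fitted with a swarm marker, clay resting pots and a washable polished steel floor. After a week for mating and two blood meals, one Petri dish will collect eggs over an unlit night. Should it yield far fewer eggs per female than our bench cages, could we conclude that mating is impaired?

Review: The two cages differ in how easily the collector can be found among surfaces resembling it. Wherever that is so, a difference in recovery can masquerade as a difference in output. An. gambiae often lays on reflective floors in large, dark cages, probably confusing them with water. Its close relative may too, in which case you would report a mating defect in normally mated females.

I would accept that conclusion only with spermathecal dissections and an account of the floor eggs. Borrow the An. gambiae arrangement, with the dish beside the resting pots and a dim lamp on it all night. As it needs validating in your species, alternate it with dark nights, estimating floor totals from cleaned, marked squares. If the lamp corrects a collection problem, eggs should shift from floor to dish, and you should then keep it for the assessment.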